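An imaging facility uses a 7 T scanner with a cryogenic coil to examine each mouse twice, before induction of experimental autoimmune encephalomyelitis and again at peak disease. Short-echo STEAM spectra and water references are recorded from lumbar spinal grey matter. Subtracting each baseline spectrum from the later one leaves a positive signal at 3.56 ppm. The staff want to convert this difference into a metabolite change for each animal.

A spectrum is the sum of its metabolites' signals, each weighted by concentration. Near 3.56 ppm, after allowing for baseline,

S(f) = gG(f) + mM(f) + noise,

where G and M are the glycine and myo-inositol patterns, and g and m are their amounts. Subtraction leaves ΔgG + ΔmM, so it does not separate them. Neither does inspection, since their spacing is only about 11 Hz at 7 T, less than a typical cord linewidth.

Omitting G forces g to zero and pushes its signal into m. This matters greatly in lumbar grey matter, where glycine appears to be the larger term. The procedure follows from this.

1. Simulate both patterns for this field and sequence, and fit each visit separately. Extend the range to 4.2 ppm, because M has a 4.06 ppm resonance that G lacks.
2. Since g depends on tissue composition, match grey matter placement between visits, keeping the echo time near 14 ms.
3. Since broadening makes the patterns more alike, reject poor shims. A 28 Hz water limit at 9.4 T scales to about 21 Hz here, a starting value to verify locally.
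4. Remove G and examine residuals at 3.45–3.65 ppm. They should clearly deteriorate in cord but hardly change in a hippocampal control.
5. Accept Cramér-Rao bounds up to about 15%, and count passes at each visit. If m usually fails, Δm is undetermined.
6. Scan phantoms and a few mice near 30 ms, where coupling suppresses M while a weakened G survives. This tests an assignment whose evidence remains limited.
7. Establish that creatine/water is unchanged before subtracting creatine ratios.

The positive difference is more plausibly glycine, indicating altered amino acid metabolism. Crediting myo-inositol requires its other resonances to rise, and demonstrating gliosis requires separate evidence such as histology.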